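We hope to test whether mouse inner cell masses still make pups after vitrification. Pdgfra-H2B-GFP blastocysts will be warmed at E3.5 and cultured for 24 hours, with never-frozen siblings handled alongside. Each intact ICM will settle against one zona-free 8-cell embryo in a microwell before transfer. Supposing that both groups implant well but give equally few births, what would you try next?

Freezing injury is the natural suspect, but it couldn't explain the same shortfall in never-frozen siblings. Look at what both groups share: a tissue with distinct faces settles at random beside the cells that have to coat it. An outward-facing epithelium can resist being coated, probably because polarised layers cannot spread on top of each other.

By this stage the ICM has such a layer, its primitive endoderm. Facing outward, it takes the place of some trophectoderm, so the embryo implants and later fails. Those losses could hide a real effect of vitrification.

Repeat both groups with the endoderm deliberately set against the host and the epiblast turned away. Use the GFP to steer each ICM, and fix the contact in M2 with 300 µg/ml phytohaemagglutinin before rinsing and returning the pair to its well. Confirm there that it hasn't shifted. Before comparing births again, stain a few from each group for CDX2, which should show trophectoderm all the way round.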